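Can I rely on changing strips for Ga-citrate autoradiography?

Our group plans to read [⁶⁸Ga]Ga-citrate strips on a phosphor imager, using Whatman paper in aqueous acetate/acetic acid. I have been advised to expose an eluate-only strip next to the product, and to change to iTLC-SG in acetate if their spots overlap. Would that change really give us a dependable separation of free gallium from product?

Yes. On iTLC-SG, free gallium stays near Rf 0.1 while Ga-citrate reaches about 0.9, whichever detector reads it. On paper in aqueous acetate, some free gallium can accompany the product and exaggerate purity. Labs get differing results with paper, so do image both strips using your own materials. If the eluate leaves no signal level with the product, keep paper. Otherwise, develop iTLC-SG in 1.36 g sodium acetate plus 0.58 mL acetic acid in 100 mL water, image both controls again and draw your boundary between their spots.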